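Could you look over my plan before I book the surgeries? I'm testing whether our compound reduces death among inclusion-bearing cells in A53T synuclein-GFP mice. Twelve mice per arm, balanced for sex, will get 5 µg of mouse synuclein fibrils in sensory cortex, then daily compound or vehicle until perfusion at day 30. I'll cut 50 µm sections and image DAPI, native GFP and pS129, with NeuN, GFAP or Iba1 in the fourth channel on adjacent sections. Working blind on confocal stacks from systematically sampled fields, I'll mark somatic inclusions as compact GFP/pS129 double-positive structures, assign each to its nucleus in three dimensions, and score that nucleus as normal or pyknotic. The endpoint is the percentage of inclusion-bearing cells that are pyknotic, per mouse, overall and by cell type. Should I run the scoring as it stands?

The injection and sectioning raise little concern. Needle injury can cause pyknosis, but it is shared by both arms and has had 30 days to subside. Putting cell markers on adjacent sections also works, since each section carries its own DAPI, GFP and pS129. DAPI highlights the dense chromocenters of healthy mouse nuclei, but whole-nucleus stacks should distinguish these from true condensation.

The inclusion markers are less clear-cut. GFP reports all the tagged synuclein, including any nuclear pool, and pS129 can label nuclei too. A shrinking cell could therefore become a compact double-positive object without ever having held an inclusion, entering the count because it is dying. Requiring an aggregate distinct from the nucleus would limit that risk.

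The opposite error also needs considering, in which a cell with a real inclusion leaves the count because it is dying. GFP is built into the aggregating protein, whereas pS129 is a modification that can be added or removed. Requiring both assumes that the modification is equally detectable in healthy and dying cells. Nothing in the plan tests that, although nothing in it shows the assumption to be wrong either.

It took experiment to find that it fails in these mice, and the evidence is still limited. A small subset of GFP inclusions lacks pS129, and these often lie in cells with pyknotic nuclei, for reasons that remain unclear. The double-positive rule would therefore preferentially discard the deaths being measured. The size of the loss is uncertain, but even a small subset matters when pyknosis is uncommon.

The surgeries can be booked, but the scoring should change. Call inclusions from intense, compact or flame-shaped GFP distinct from the nucleus, with the pS129 channel hidden. Score each nucleus, and only then record pS129. The endpoint becomes the pyknotic percentage of all GFP-defined inclusion-bearing cells per mouse. Splitting that result by pS129 status will show how much death the original rule would have missed.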